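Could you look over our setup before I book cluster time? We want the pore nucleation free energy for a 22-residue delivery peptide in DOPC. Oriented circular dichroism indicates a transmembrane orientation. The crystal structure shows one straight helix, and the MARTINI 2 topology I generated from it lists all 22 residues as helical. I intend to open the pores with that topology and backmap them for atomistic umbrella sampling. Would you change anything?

Profiles like yours come from short atomistic runs that largely retain the peptide shapes formed during coarse-grained preparation. That causes trouble when a crystal kink becomes a hinge in a peptide that should span the membrane. Persistent U shapes can then add tens of kJ/mol to an apparently converged result. Your topology is already helical throughout, so there is no hinge to remove. Use it as planned.

Adsorb the peptides on one leaflet, pull the nucleation coordinate (the smoothed fraction of transmembrane cylinder slices containing water or phosphates) to 0.7, and wait 5 µs for them to line the defect. Continue to 1 in increments near 0.1, allowing 500 ns each. Equilibrate the extracted windows for 500 ns, backmap, and sample for about 50 ns. Drop the first 10 ns before weighted histogram analysis. Include three replicas and a peptide-free bilayer.

Success with this workflow varies between labs, so confirm that your peptides span the pore at both resolutions and that their tilts level off.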